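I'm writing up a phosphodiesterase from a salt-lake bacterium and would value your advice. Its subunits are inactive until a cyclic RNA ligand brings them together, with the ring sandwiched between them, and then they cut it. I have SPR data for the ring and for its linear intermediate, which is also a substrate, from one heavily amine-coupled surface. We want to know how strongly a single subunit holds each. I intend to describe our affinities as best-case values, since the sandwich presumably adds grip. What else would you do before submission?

An SPR signal falls whether a ligand leaves whole or in pieces. Your crowded subunits can form active enzyme, so the fitted off-rates may include cutting. A lone subunit could thus bind far more tightly than your supposed best case. Regard both KDs as apparent for now.

First obtain an uncleavable version of each ligand, using full 2′-fluoro substitution if the 2′-OH is the nucleophile, and test their stability with the enzyme by HPLC. Next, build roughly six surfaces with protein concentrations descending twofold from 1 µM. Measure each substrate beside its analogue on all of them, and plot the 1:1 KDs against coupled RU. Publish the value where each substrate's curve flattens at low loading, checking it against the analogue. Without a plateau, you have only an upper bound on KD.

The evidence for this effect is limited to one protein, with on-chip cutting inferred, so let the analogues test your sandwich idea. Constant analogue KDs would show no evident extra grip, whereas changing ones would call for avidity and mass transport checks.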